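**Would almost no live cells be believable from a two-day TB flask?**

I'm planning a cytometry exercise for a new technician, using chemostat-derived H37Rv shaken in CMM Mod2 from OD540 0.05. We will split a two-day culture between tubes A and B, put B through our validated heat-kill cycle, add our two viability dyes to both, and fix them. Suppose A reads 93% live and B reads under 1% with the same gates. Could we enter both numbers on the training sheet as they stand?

**Best answer**

Yes, both readings are what those tubes should give.

A low live fraction calls for troubleshooting when it comes from young, untreated cells. H37Rv grown your way, stained with calcein violet-AM and Sytox green and then fixed, reads about 90–95% calcein-only. That share drops after roughly four days, mainly because cells become positive for both dyes. If an untreated two-day sample read far lower, blaming the waxy envelope or the formaldehyde would leave you with too low a baseline, and you would need to look at the gates, culture age, dye freshness and clumps.

Tube B, however, goes through a heat-kill cycle before it meets either dye. Its cells are dead, however young the flask was, and their damaged membranes admit a dead-cell stain such as Sytox. Almost none should fall in the live gate. Tube A is the only sample to which the healthy baseline applies, and 93% is comfortably within it.

Enter A as 93% live and B as under 1% live, and sign off the exercise.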